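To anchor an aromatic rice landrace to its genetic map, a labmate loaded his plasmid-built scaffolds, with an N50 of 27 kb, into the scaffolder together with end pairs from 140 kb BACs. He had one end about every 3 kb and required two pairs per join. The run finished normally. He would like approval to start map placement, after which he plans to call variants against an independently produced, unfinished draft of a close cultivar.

Order the original scaffolds against that cultivar's draft first, then redo the BAC linking. Inserts five scaffolds long bypass neighbors, so even dense ends can yield interlaced chains and a bloated assembly. The unfinished draft helps because its breaks seldom coincide with his. After confirming collinearity with the map, he should join scaffolds that anchor uniquely and consecutively on one draft scaffold, with two pieces of evidence each. He should borrow order, orientation and rough spacing without any bases, preserving his variants. Once the BACs are added, he should check span against genome size.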